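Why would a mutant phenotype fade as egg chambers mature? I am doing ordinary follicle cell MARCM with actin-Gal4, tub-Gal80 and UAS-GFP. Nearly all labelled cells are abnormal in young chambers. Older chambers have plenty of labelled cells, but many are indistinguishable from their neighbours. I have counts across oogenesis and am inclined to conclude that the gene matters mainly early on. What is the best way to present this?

Hold off on that conclusion, because the reliability of your label may change with age. GFP can escape Gal80 repression at stage 6 and beyond, probably as actin-Gal4 strengthens. Adding non-mutant cells to your green category would make a constant phenotype seem to fade.

Present the counts from before stage 6 as your main result. Support for this cutoff is anecdotal, so check it in otherwise identical FLP-free flies. If their green fraction is L and yours is G at the same stage, the mutant fraction is roughly m = (G − L)/(1 − L). Complete penetrance would then look like m/G, assuming equal leakage and that all mutants are green.

To claim anything about later development, repeat the experiment with a Gal4-independent label, such as loss of ubiquitin-driven nuclear GFP. Beware that injured cells can lose both GFP and antibody staining while appearing healthy. Use needles, avoid pipetting unfixed ovarioles, find twin spots, and examine equally handled ovaries that cannot make clones. If the phenotype still fades, an early requirement is worth proposing.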